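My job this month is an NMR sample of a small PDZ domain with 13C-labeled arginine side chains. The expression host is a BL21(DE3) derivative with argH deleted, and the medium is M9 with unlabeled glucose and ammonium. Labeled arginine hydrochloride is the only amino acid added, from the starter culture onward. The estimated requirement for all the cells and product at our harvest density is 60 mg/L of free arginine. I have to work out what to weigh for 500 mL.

Can I trust a consumption estimate here? It misleads when the host can make arginine for itself. In ordinary BL21(DE3), feedback inhibition does not guarantee good labeling at the calculated dose, and incorporation stays low to about 40 mg/L before passing 85% at 80–120 mg/L. Even that pattern varies among labs and needs checking.

This strain, though, lacks argH, which encodes the last enzyme of arginine biosynthesis. It cannot dilute my label with arginine of its own, and the medium offers no unlabeled source. Running short would limit growth and protein yield, while the arginine in the protein would still be labeled. I have no reason to import the threshold for ordinary strains, so I will use the estimate as usual.

1. I need 60 mg/L × 0.5 L, or 30 mg of free arginine. Multiplying by 1.2 gives 36 mg of hydrochloride, with a little extra set aside for the starter.
2. I will confirm that the stock fails to grow in M9 without arginine, as I would for any auxotroph.
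3. I will include the label from inoculation, since these cells need it to grow at all.
4. I will induce at an OD600 of about 0.6 and express for about three hours at 37 °C. If growth stalls early or the yield is poor, I will allow more arginine.
5. After purification, I will run 1H–13C HSQC spectra on the sample and on concentrated unlabeled domain.
6. The mean sample-to-reference height ratio of the methyl peaks will give me s. Each arginine Cδ–Hδ peak, near 43.5 and 3.1 ppm, will give its own ratio, R. Omitting reference peaks close to the noise, I will average 0.011 × R/s for an approximate labeled fraction.

I expect that fraction to be near the enrichment of the arginine in the bottle. I will weigh out 36 mg and go ahead.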